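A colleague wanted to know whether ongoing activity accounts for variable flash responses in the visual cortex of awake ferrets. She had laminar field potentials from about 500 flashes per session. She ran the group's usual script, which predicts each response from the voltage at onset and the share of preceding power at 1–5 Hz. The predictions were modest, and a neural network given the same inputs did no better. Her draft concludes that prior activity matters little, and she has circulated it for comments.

The ferrets were awake, but the script's 1–5 Hz band comes from anesthetized cortex. Waking states differ at frequencies reaching about 20 Hz, so her ratio may have discarded useful information before either model saw it. The network cannot restore that information, and its agreement with the script establishes no ceiling.

In awake mouse barrel cortex, one should expect the narrow band to hide something like a third of what these two predictors can explain. That estimate may not transfer to ferret vision. She can find out by reanalyzing each session as follows.

First, remove 30% of flashes for a final test. Working on a single channel near layer 4, express the initial 25 ms of the response, less the onset voltage, as weights on two principal components. Visual responses arrive later than whisker responses, so place that window using the training average.

Next, rebuild the inputs. Level is the mean of the last 10 ms before the flash minus the mean between 1000 and 200 ms before it. No filter should carry later signal backward. From the two seconds preceding the flash, calculate power(a–b Hz)/power(1–50 Hz) for several lower edges beginning at 1 Hz and upper edges from 5 through at least 40 Hz. The breadth is essential, because the best upper edge may well be in the twenties or beyond.

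Then, for each candidate, have a support vector machine assign the weights to quintiles from level and ratio, and output the quintile means. Select the band by five-fold cross-validation on training flashes alone.

Finally, compute 1 − (summed squared prediction error/summed squared deviation from the mean response) on the test flashes for both the selected and original bands. Require a difference above two resampling standard errors and no predictive power after shuffling.

I would postpone both the conclusion and any multichannel modeling until then. The revised draft should state which band produced each score.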